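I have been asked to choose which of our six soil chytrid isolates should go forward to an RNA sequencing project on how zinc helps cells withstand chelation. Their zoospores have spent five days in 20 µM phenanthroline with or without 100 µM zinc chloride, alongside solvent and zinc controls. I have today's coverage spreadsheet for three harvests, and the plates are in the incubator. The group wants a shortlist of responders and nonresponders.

A shortlist drawn from today's spreadsheet could put a protected isolate among the nonresponders, undermining the whole sequencing comparison. Zinc may keep spores alive without allowing growth, and those spores cover hardly more area than dead ones.

I'll keep today's values and move every well, controls included, into medium without chelator or added zinc. After checking that the spores stayed put, I'll wait four days, longer for slow isolates, and photograph them with unchanged settings. Any new area must be sporangia rather than precipitate.

For each isolate and date, I'll subtract coverage with chelator alone from coverage with both compounds. An advantage today means zinc supports growth during exposure. An advantage only afterward means it preserves the ability to recover. Both belong on the responder list, labeled separately.

If both groups regrow equally, I'll retest with more chelator. If neither does, I'll use less or shorten the exposure. Evidence for delayed protection is limited and it may not occur in every species, so each isolate needs its own second reading before I choose.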